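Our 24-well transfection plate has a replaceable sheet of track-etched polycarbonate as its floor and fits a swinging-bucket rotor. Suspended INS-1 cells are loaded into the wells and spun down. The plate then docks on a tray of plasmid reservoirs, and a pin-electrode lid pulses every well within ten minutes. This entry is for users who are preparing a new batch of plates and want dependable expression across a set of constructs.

1. **Coat the sheet before assembly.** Apply about 12 nm of alumina by atomic layer deposition at 90 °C. This step matters most. The rotor presses cells down, but sealing appears to require quick adhesion as well. Expect very little delivery on bare or PVP-treated polymer. Fibronectin is not a reliable substitute when pulsing follows so soon, although it is useful after hours of culture.
2. **Check the pore specification.** Begin with 200 nm nominal pores and about 0.6% porosity. Coating narrows them by twice its thickness, to about 176 nm. Larger pores can kill more cells, while sparser pores reach fewer. Pores per cell equal porosity fraction × (cell diameter / pore diameter)², or about 15 for a 10 µm cell using nominal values.
3. **Qualify the surface at the real delay.** Run any alternative sheet against an alumina one, including the first and last wells pulsed. The evidence comes from a single cell line and the sealing mechanism is inferred, so measure efficiency on this instrument.
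4. **Load and spin.** Use about 2,700 cells/mm² and 200g for one minute to bring cells onto the pores without piling them up. Reserve untreated and DNA-free pulsed wells to identify sources of damage.
5. **Dock and pulse.** Fill the reservoirs with 0.2 mg/ml labelled plasmid in water. Start with two 40-second trains of 200 µs pulses at 28 V and 40 Hz. These settings assume a 0.5 mm electrode gap, so check the lid.
6. **Read uptake immediately.** If it is low, inspect a spare well for clumping over the following hours before increasing voltage, because stronger pulses do not repair poor attachment.
7. **Reseed a known number and count at 48 hours.** Record expression too. Viability dyes miss detached cells. If losses occur only with DNA, try less plasmid, bearing in mind that more cells may remain untransfected.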